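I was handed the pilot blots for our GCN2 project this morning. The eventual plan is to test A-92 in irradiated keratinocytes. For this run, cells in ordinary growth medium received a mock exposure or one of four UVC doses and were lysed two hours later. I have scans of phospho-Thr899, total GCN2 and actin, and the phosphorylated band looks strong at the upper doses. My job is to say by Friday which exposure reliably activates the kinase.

Can I base this decision on Thr899? I would hesitate if I were choosing the A-92 concentration, because the drug can shut down eIF2α phosphorylation while that band stays strong. Chasing its disappearance could then lead me to a dose that stresses the cells. But these cells had no inhibitor, and my question is whether the stimulus activated GCN2. Autophosphorylation answers that directly, so I will use the scans I have.

I will check for saturation and even actin loading, subtract background, and divide phospho-Thr899 by total GCN2. Then I will express each ratio relative to the mock exposure and pick the lowest UVC dose that gives a strong increase. Before calling it reliable, I need to see it repeat in fresh cultures without much cell loss.

When we reach the drug experiment, I will look for the lowest concentration that prevents the phospho-eIF2α rise without elevating it in unirradiated cells. Reports of the two readouts separating are inconsistent, so I should compare them in our keratinocytes then. Friday's decision needs no extra antibody.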